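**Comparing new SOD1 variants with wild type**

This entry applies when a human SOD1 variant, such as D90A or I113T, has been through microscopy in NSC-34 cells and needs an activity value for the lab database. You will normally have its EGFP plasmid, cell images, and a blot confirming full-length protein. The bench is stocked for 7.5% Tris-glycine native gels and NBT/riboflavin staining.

Mouse cell lysates contain active mouse SOD1, which migrates too near SOD1-EGFP on these gels for accurate densitometry.

1. **Subclone the variant and wild type into the tdTomato vector.** This fusion separates sufficiently, whereas EGFP lets host activity conceal a variant's defect. Reserve EGFP for imaging and denaturing immunoblots.
2. **Include untransfected and inactive G85R-tdTomato samples.** The separation has only been judged qualitatively, in one system, so it needs checking.
3. **Run cleared native lysates at 4°C, at a load chosen by serial dilution.** Ratios are meaningful only while both signals are linear.
4. **Record fluorescence, then stain and overlay.** The mouse band appears only after staining.
5. **Inspect both controls at the fusion positions.** Clearing there would contaminate your measurement, so alter the run length or gel percentage until it is absent.
6. **Divide background-corrected fusion clearing by its fluorescence, and normalize to wild type on the same gel.** This corrects for the amount of soluble fusion.
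7. **Keep the measured species consistent and log the dimer fraction.** Dimers alone may represent little of a mutant's protein.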